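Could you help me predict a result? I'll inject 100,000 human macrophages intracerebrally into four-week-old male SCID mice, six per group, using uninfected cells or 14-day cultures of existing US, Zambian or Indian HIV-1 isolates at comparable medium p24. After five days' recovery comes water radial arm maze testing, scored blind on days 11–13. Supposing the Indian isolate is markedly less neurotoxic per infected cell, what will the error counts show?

The first thing to consider is that this model was built around macrophage-tropic subtype B virus, and it relies on the injected cells being productively infected. Not every isolate grows well in macrophages, so a poorly growing one could look harmless simply because you delivered little virus. Your cultures, however, have comparable medium p24 after 14 days. With ordinary washing and medium changes, that reflects real production, so these isolates appear to have the property the model needs.

A related concern is that equal p24 doesn't guarantee equal numbers of infected cells. If the Indian culture had many more infected cells, each releasing less virus, that could offset its lower toxicity per cell. Cancelling a marked difference would probably take a severalfold imbalance in that particular direction, and nothing here suggests one. Staining a spare aliquot for p24 would document the infected fraction.

The method also relies on the graft acting for long enough, and on injection injury not swamping the behavioural signal. SCID mice tolerate human macrophages over roughly this period, and the neuronal injury should outlast any decline in the graft. Your uninfected-cell group accounts for the needle track and the response to foreign cells. Since the damage comes from products released by the macrophages, the virus doesn't need to spread in mouse tissue.

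I would therefore expect the fewest errors on days 11–13 in mice given uninfected cells, and clearly more in those given the US isolate. The Indian group should make fewer errors than the US group, falling close to the controls or somewhat above them, particularly on trials with the highest working memory load. The Zambian group should resemble the US group if its toxicity per cell is similar, which your supposition leaves open. With six mice per group, the Indian group may be indistinguishable from controls even if a mild deficit remains.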